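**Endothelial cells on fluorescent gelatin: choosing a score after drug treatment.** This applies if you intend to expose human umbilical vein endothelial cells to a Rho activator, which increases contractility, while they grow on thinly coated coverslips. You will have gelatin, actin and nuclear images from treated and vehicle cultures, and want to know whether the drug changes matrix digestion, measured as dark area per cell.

Examine raw images from both groups before thresholding. Some primary human glioblastoma lines tear gelatin after siRNA against the kinase Pyk2, leaving gaps that a threshold counts as digestion. That finding may not carry over to Rho-activated endothelium, but similar tears would inflate your score and could conceal an inhibition. Look for sharp gaps beside bright, bunched coating. If there are none, threshold normally. Otherwise, mask tears and folds blind, compare masked and unmasked scores, and report both if they disagree. Make no degradation claim for a group whose tears you cannot distinguish from digestion.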